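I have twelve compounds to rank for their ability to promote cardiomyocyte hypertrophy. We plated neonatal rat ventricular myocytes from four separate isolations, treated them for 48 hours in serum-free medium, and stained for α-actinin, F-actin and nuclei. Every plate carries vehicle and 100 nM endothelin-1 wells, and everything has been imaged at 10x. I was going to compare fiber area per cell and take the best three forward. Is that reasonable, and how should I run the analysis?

Yes, go ahead with fiber area. That readout becomes unreliable in human iPSC-derived cardiomyocytes, where hypertrophic genes can rise severalfold with no visible growth, so that negative calls need transcript measurements. Your cells are neonatal rat myocytes, in which fiber area tracks hypertrophic gene expression. The images you already have suit your question.

1. Inspect the fields with the treatment labels hidden. Remove those with poor focus, debris or lifted cells, applying the same rules throughout.
2. Identify nuclei and keep the α-actinin-positive cells. This matters because fibroblasts also stain for F-actin and would distort the measurement.
3. Fix the fiber detection settings using the control wells, then apply them unchanged to all wells from that staining run.
4. Calculate α-actinin and F-actin fiber area per myocyte in each well. Choose one as the primary outcome before looking at the compounds, and record staining intensity and whole-cell area as secondary outcomes.
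5. Compare myocyte counts with vehicle, and flag compounds that cause marked cell loss. Injury and extra room to spread can both alter shape.
6. Average the replicate wells and divide by the vehicle mean from the same plate. Reduce these to one ratio per compound per isolation.
7. Check that endothelin-1 increased fiber area. Something around one and a half times vehicle is a reasonable expectation, although whole-cell area may respond less clearly. Investigate any plate on which the fibers did not respond.
8. Take logarithms of the ratios and calculate a mean and confidence interval for each compound, with the four isolations as your sample size. If you test significance, correct for the twelve comparisons.

Rank the compounds by their mean fiber area ratio, and advance the top three that respond consistently across isolations without obvious toxicity. If the third and fourth are too close to separate, report them as tied or carry both forward.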